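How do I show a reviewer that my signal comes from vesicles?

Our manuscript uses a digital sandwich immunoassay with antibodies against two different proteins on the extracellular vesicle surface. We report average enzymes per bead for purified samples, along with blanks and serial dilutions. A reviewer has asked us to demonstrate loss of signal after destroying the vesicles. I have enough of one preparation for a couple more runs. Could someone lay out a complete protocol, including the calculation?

The usual move is to add a detergent such as Tween-20 and expect the signal to vanish, but breaking a vesicle does not necessarily separate its proteins. Your assay registers anything that presents both targets. Tween-20 can actually drive the reading upward, approaching threefold at 15%, probably because each vesicle yields several detectable fragments. You need disruption thorough enough that few fragments contain both, and prolonged sonication on its own has better support for that.

1. Portion your preparation into equivalent tubes, leaving out detergent. Set one aside as the untreated reference.
2. Give the control tube 20 minutes of sonication, with cooling throughout to protect the proteins. The duration matters, because a short treatment may leave plenty of countable pieces.
3. Unless you have already established the timing on your sonicator, include tubes treated for 5, 10 and 30 minutes. The reference serves as time zero.
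4. Load the same amount of starting vesicle material from every tube, and put a blank in the same run. Make sure the reference is within the quantifiable range.
5. From average enzymes per bead, calculate the fraction remaining as (treated − blank)/(untreated − blank). One means no change, and zero means a return to background.
6. Select the earliest time at which the readings stop falling and sit close to the blank.
7. If material allows, run a single-protein assay for each target. Both should remain detectable, or the loss might reflect damaged epitopes. Disruption is not a negative control for these single-protein assays.

Send the reviewer the whole time course. The evidence behind the 20-minute figure is sparse, and the fragment explanation has been inferred rather than seen, so your own curve is the best justification for your markers and sample type. Stronger detergents such as Triton X-100 may behave differently from Tween-20 and would need their own check.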